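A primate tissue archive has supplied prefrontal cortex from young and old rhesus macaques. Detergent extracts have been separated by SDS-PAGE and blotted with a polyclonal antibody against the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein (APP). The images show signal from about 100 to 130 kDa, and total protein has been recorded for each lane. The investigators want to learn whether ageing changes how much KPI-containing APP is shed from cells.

An antibody against the KPI domain binds that domain whether or not its carrier has been cleaved. The carriers include full-length APP751 and APP770, their immature forms, their secreted fragments sAPPα and sAPPβ, and the related protein APLP2.

Electrophoresis sorts these only partly. Shedding removes about 5–10 kDa and glycosylation also alters mobility, so full-length and secreted molecules can share an upper band, U. Human cortex can also yield a band near 100 kDa, L, which neither cleavage-specific antibody recognises and which may be immature APP or APLP2. The whole region therefore gives:

U + L = secreted APP-KPI + full-length APP-KPI + unidentified protein.

To drop the last term, co-stain with anti-sAPPα, run anti-sAPPβ alongside, and integrate only the KPI band matching their upper bands. Divide by lane protein. The evidence for L is limited to a few human extracts and one antiserum, so confirm antibody reactivity and band positions in macaque, where L may be absent.

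No box can drop the middle term. Thus U measures pooled APP-KPI, and shedding must be assessed from the upper cleavage-specific bands.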